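Why would removing something important change so little? I've been reading about DsbA, which puts disulfide bonds into bacterial proteins. In shaken cultures, some of its targets acquire their bonds even without it, probably from air, so a survey of finished proteins overlooks them.

Then there are drugs that summon two enzymes to dispose of a protein. Spoil the drug's hold on one enzyme and disposal may continue undiminished, probably through the other, helped by higher drug levels inside cells. Each time, a backup hides the loss.

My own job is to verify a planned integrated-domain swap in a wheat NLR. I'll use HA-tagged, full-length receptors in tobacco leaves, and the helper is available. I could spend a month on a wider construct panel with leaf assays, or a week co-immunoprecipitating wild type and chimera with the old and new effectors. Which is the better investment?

The quick option also disables one component and inspects only the end product, which any backup could maintain. My equivalent of air, or the second enzyme, would be the unswapped bulk of the receptor. I might wrongly decide that the old specificity survives.

In rice, the old effector can co-immunoprecipitate by that route while showing neither binding to the purified new domain nor activation. Wheat may differ, but the quick blot couldn't explain a lingering band. I'll take the month, put a domain-deleted receptor in the first panel against both effectors, and let effector-dependent cell death with the helper decide whether specificity has changed.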